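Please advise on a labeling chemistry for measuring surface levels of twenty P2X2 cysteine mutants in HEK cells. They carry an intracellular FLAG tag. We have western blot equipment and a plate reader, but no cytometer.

Use sulfo-NHS-SS-biotin, followed by streptavidin pulldown and an anti-FLAG western. It labels surface lysines, whereas thiol reagents would confound surface expression with each cysteine's accessibility.

Wash cells in ice-cold PBS with calcium and magnesium, then label with freshly dissolved reagent at 0.5 mg/mL, pH 8, for 30 minutes on ice. Quench with 100 mM glycine, lyse, capture on beads, and elute with 50 mM DTT in sample buffer. Polylysine coating keeps the cells attached through the washes.

Report surface over total FLAG relative to wild type on each blot, using three transfections. Include a no-biotin sample and probe for GAPDH to catch leaky cells.

A plate-based surface ELISA is faster for repeated screens, but requires an extracellular tag or ectodomain antibody.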